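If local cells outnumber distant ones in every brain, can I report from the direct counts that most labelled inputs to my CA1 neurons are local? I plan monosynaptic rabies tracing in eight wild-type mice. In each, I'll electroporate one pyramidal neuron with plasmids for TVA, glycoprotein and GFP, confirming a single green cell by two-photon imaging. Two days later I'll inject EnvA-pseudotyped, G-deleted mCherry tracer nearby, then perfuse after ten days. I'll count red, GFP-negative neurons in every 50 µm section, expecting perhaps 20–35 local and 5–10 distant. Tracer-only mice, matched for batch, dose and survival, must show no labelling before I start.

The tracer starts as a deposit in CA1, so any infection that bypasses the electroporated cell would land mostly in the local count and favour the conclusion. Wild-type neurons have no TVA, which leaves contaminating particles with the native coat as the main route. The tracer-only mice test that at the same batch, dose and survival, and they must be blank before work begins.

Those mice receive no DNA, though, so I have to follow the plasmids separately. A neighbour could take up enough TVA plasmid to admit virus while making too little GFP to see. That is possible, but delivery is confined to a pipette tip against one cell, imaging confirms a single green neuron, and wild-type mice carry no helper transgene that could leak. An occasional stray cell would add one false input, and it could spread virus only if it also made enough glycoprotein. Against 20 to 35 local cells and 5 to 10 distant ones, it would take at least ten such errors to erase even the narrowest expected gap.

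From the starter, virus crosses to presynaptic neurons and stops, because they lack glycoprotein. Local interneurons therefore cannot pass it on and multiply the nearby count. The starter might die before perfusion, but its identity was established in life and its inputs would remain red. Ten days also allows ample time for transport from the septum or entorhinal cortex. The virus may still cross some synapses more readily than others, which would matter for a claim about all inputs, but this claim concerns only the labelled ones.

Finally the red cells go into sections. Every section is counted, so small distant clusters cannot fall between samples. A soma split by the blade might be counted twice, but that affects both groups modestly and could not plausibly create a difference of roughly fourfold.

If local cells outnumber distant ones in every brain, you can report from the direct counts that most labelled inputs are local. I would run the experiment as planned.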